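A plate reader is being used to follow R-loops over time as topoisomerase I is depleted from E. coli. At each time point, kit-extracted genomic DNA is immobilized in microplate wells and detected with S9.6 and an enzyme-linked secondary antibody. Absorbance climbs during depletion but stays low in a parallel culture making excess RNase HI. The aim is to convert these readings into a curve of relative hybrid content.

Antibody binding in a well reflects hybrids plus any retained double-stranded RNA, which RNase A digests poorly. In the linear range, then, absorbance = hybrid + duplex RNA + blank. Depletion can raise either of the first two terms, and excess RNase HI can suppress either, so the parallel culture identifies neither.

Predigesting with RNase III leaves hybrid + blank. Including RNase H leaves only blank. It follows that hybrid signal = A(RNase III) − A(both enzymes). Run both digests on equal aliquots at every time point before coating, verify that the second approaches empty-well readings, and plot the difference.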